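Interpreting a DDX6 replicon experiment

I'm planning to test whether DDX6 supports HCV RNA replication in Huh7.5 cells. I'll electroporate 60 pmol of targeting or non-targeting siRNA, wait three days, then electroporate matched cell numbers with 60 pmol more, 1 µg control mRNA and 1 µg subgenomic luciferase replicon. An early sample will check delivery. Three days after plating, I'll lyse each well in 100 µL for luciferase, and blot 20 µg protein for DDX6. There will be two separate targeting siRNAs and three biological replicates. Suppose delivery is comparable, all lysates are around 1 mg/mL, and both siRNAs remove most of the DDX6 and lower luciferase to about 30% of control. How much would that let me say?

If your conclusion turned out to be wrong despite good delivery and knockdown, the first place I would look is the number of cells left at harvest. Six days of DDX6 depletion and two electroporations could slow growth or kill cells, and neither the early sample nor an equally loaded blot would reveal it. To explain the result, though, the knockdown wells would need to hold only about a third as much cellular material. You lyse every well in 100 µL and get about 1 mg/mL, so each contains roughly 100 µg of protein. A difference of 10–20% could hide within that agreement, but a threefold loss could not. Similar yields from matched starting numbers also argue against a growth arrest severe enough to suppress the replicon indirectly.

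An off-target effect is another route to a wrong answer, but two separate sequences would have to produce similar reductions by coincidence. That is unlikely, although rescue with siRNA-resistant DDX6 would strengthen the case.

The step your controls see least well is the link between luciferase and RNA synthesis. By three days, input RNA has largely decayed, so signal from a competent replicon mainly reflects amplified RNA. However, that RNA must also survive and be translated, and DDX6 is involved in RNA turnover and translational control. An ordinary control mRNA would not report an effect specific to the HCV IRES. This limits what you can say about mechanism, but an effect at any of these steps would still make DDX6 a factor supporting the replicon.

You could therefore say that DDX6 supports HCV subgenomic replication in Huh7.5 cells, with depletion lowering the reporter readout by about 70%, and that cell loss does not explain it. Report luciferase per microgram of protein. To claim a direct role in RNA synthesis, you would need further work, starting with replicon RNA measurements and a polymerase-dead replicon to assess translation and stability.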